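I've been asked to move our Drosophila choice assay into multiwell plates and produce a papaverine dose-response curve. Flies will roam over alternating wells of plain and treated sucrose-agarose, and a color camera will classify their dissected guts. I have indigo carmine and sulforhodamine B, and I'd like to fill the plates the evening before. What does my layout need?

My first instinct is to mirror the colors on every second plate. But the camera needs visible dye just as I do, and food with papaverine appears to make indigo carmine less visible as time goes on. If that blue dropped below detection, the software would call mixed feeders plain feeders and papaverine-only feeders unfed. My curve would overstate avoidance, and averaging mirrored plates would leave half the error.

Since I want to pour ahead, I should check the food. I'll split one blue batch, add my top papaverine dose to one portion, and photograph droplets of both when fresh and after overnight storage plus the assay period. Weaker blue with papaverine would show that my food is affected. Matching droplets would still leave loss in the gut untested.

Holding the colors constant means dye preference rides along with food preference, so I need separate plates of red and blue sucrose wells to estimate it. For the dose series, every papaverine well gets 0.5 mg/mL sulforhodamine B and every plain well gets 0.25 mg/mL indigo carmine.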